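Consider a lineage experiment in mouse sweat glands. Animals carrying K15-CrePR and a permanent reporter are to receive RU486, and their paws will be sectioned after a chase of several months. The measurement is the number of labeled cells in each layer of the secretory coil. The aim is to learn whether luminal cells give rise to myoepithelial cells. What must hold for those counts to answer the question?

A permanent reporter records that a cell or its ancestor recombined, without recording which layer that ancestor occupied. Labeled myoepithelial cells at the endpoint therefore equal A + B + C, where A descends from induced luminal cells, B from induced myoepithelial cells, and C from drug-independent recombination.

The total measures A only when B and C are negligible. Adult K15-CrePR induction labels myoepithelial cells directly, even with a two-day pulse and tdTomato, so B cannot be dismissed.

Treatment on postnatal days 5–9 has been described as luminal-only and might remove B. Because laboratories report differing patterns, measure it with your own dose and reporter. At day 22, count labeled K8-positive luminal cells and labeled p63-positive myoepithelial cells. The former should be plentiful and the latter almost absent.

Separately housed vehicle animals reveal C and should be almost unlabeled. Since leak can accumulate, stain them alongside the treated mice both at day 22 and after a chase without further doses.

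Start the long trace only when the early counts meet all three conditions.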